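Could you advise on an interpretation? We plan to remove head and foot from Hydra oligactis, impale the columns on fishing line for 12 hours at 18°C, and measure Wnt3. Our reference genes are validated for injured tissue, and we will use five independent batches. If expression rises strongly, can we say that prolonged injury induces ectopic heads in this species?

Normalisation is what most reviewers would query, but your reference genes cover that.

My concern is that you would be inferring a finished product from its first step, which can proceed normally when later ones fail. A gene restored to the parasite Leishmania can make RNA inside sand flies yet give neither detectable protein nor rescued development, for unknown reasons.

Your transcript could likewise credit the animals with heads that never form. In Hydra vulgaris, strains Basel, 105 and AEP all induce Wnt genes, but AEP alone produces no ectopic heads. For your species, that outcome is only a suspicion.

To settle it, keep some transversely impaled animals for four days and count ectopic tentacles beside identically treated Basel. If you try lengthwise threading, cut away the oral half after 12 hours, since a regenerating oral end suppresses heads even in responsive strains. Until you have counts, claim only a wound response.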